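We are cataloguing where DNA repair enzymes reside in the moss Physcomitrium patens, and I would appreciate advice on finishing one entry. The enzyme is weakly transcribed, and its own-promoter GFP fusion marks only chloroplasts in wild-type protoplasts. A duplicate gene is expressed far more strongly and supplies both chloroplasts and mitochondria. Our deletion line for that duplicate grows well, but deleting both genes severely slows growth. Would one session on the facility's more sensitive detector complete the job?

Bring the duplicate's deletion line to that session. A weakly expressed protein can escape detection in one organelle while its abundant paralog is present, and greater sensitivity may not uncover it. Your growth phenotypes suggest redundancy, which makes mitochondria worth testing.

1. Confirm the deletion, then introduce the own-promoter fusion into that line and wild type together. This matters most, because it changes the background while preserving the promoter. Avoid the sick double mutant.
2. Give another wild-type batch a strong-promoter fusion.
3. Stain mitochondria, use the tagged duplicate as a positive control, and set thresholds with dye-only cells of each genotype.
4. Begin imaging after about a day. Match settings, expose for mitochondria even if chloroplasts saturate, and score the fraction of cells with overlap in single optical sections.

Mitochondrial signal in both the deletion line and the overexpressing cells supports dual targeting. Overexpression alone could reflect mistargeting. List the conditions beside each catalogue location.

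This approach rests on qualitative evidence from one Arabidopsis gene pair, so check your moss result against proteomics of wild-type mitochondria.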